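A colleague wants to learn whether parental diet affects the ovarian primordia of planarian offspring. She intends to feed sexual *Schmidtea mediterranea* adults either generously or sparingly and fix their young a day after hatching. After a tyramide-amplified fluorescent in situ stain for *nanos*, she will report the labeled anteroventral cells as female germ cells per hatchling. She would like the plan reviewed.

Most people would reach for *nanos* alone, but here it yields about 2.5 times the *nanos*/*piwi-1* count, because roughly 60% of these cells lack detectable *piwi-1*. If, as seems likely, those cells lie outside the germline, her totals will overstate female germ cells. Using *klf4l* instead would drop nearly half of the double positives.

She should measure the overlap in several day-old hatchlings per diet, verifying *piwi-1* staining in equally deep neoblasts. If many cells lack it, she should first try comparing diets on double positives, reporting the others separately.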